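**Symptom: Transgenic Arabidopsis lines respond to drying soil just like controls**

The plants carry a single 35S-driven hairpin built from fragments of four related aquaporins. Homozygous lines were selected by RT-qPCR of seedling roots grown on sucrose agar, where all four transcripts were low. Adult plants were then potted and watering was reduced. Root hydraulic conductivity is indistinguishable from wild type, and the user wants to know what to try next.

**Possible cause:** Knockdown on plates may not carry over to dry soil. Despite the constitutive promoter, individual targets can escape or rise above wild type when conditions change. This concern rests on limited work in fungi, so confirm it directly in your plants.

**Remedy:**

1. Sample wild-type roots through the drying treatment, and choose early and late harvests that capture each target's expression.
2. Put all candidate lines, wild type and empty-vector plants through that treatment, with at least three biological replicates.
3. Quantify the four targets and their untargeted relatives individually, placing primers outside the hairpin fragments.
4. Subtract the mean Cq of drought-stable references from each target Cq. Subtract the equivalent value for equally dried, same-age wild type to get ΔΔCq. With efficiencies close to 100%, report 2^(−ΔΔCq).
5. Reselect lines in which every target is reduced, without averaging across genes.

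**Verification:** Repeat the conductivity measurements alongside expression assays, and require independent lines to agree. If an aquaporin always escapes, redesign the hairpin. Until then, normal conductivity cannot show that the family is unimportant.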